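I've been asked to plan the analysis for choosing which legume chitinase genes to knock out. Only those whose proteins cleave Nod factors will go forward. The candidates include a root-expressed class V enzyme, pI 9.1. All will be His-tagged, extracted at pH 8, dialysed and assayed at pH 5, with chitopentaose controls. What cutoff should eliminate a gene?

Any cutoff assumes that one procedure gives each protein and substrate a fair chance. Where their tolerances differ, a low score may only measure a poor fit to the procedure. I remember that an oil pretreatment suitable for pure lipid membranes can leave lipid-polymer ones leaky, so a usable material looks defective.

Chitopentaose could reassure me just as the lipid would. A basic class V chitinase can cleave oligomers after this routine while its Nod factor activity stays hidden. I might drop the very gene we want.

The evidence covers one enzyme and doesn't separate handling from assay pH, so I'll change both before eliminating anything. For our basic candidate, I'll extract and elute at pH 7.5, immediately add one volume of glycerol and neutralise. I'll dilute away the imidazole without dialysing, assay fresh for 12 hours in pH 7.0 phosphate, and score products against an identically treated empty-vector preparation.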